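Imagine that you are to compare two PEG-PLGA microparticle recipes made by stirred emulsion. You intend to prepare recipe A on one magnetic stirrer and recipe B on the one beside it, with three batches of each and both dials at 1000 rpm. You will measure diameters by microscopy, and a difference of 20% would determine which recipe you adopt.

Question 1. If B comes out 30% larger and each triplicate agrees closely, can you credit the recipe?

No. Exchanging one stirrer for another at the same setting can change mean diameter by about a third, with little change in shape to alert you. Close replicates show only that each combination of recipe and stirrer repeats well. Such a shift is not a given, since support for it comes from a lone pair of models under one set of conditions. Motor or design differences might explain it, or one unit might simply be worn or miscalibrated, in which case even matching models could disagree.

Question 2. How should you set up the comparison?

Choose one physical stirrer for both recipes. Fix the vessel, needle and stir bar too, remembering that a shorter bar gives larger particles. With A as your reference, make three independent batches and measure at least 200 particles from each. Check that the three means lie much closer together than the 20% that matters. Do not judge this by the spread of individual particles, which is wide even in repeatable batches. Then make and measure B in the same way.

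Question 3. What must you do before including batches from the second stirrer?

Make three batches of A on each unit with the same setting, bar, vessel and needle. Measure how fast the bar really turns and how warm the bath is, then compare mean diameters. If the difference between units and the scatter among batches are both far below 20%, you may pool under those conditions. If the difference exceeds the scatter and you need both units, try running A and B on each and fitting recipe, stirrer and their interaction. That means four combinations instead of two. If you cannot spare those runs, make both recipes on one stirrer.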